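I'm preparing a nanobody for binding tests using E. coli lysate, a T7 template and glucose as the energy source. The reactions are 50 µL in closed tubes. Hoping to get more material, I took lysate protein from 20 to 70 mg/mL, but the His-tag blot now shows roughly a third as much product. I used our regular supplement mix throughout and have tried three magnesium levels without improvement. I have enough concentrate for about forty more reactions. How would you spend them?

I would spend them mainly on NTPs. Richer lysate needs more of them, and your regular supplement probably falls below the optimum at 70 mg/mL. That would explain why magnesium made no difference.

1. Remake the supplement with NTPs left out. Call 1 mM ATP, 1 mM GTP and 0.67 mM of each pyrimidine triphosphate 1×.
2. Use eighteen reactions for triplicates of 1×, 2× and 3× at 20 and 70 mg/mL. Blot them alongside a common standard. Pick a winner for each loading separately, as the dose that rescues rich lysate can suppress the dilute one.
3. If 3× clearly beats 2×, try 4× and 6×.
4. Bracket magnesium at the chosen dose. Include the lysate's contribution, and remember that each 1× brings about 3.3 mM of nucleotide that ties it up.
5. Save the remainder to repeat the result another day.

The evidence comes from a reporter with a native bacterial promoter, so your T7 optimum may differ. Aim to get back near your earlier yield. If quantity is all you need, more tubes at 20 mg/mL will use less lysate.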